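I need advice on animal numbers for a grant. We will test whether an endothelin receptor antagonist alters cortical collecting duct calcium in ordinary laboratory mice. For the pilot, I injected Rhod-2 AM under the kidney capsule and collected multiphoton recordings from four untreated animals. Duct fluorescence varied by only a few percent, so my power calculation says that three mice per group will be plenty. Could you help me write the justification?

Collecting ducts take up almost no Rhod-2 AM from a subcapsular injection, however bright the surrounding proximal tubules become. Your small variance therefore probably describes background, and it could leave the study badly underpowered. Inhibiting dye export with sulfinpyrazone will not restore the signal.

First, redo the pilot using micropuncture. Infuse dye slowly into distal tubules or adjacent interstitium at several points, beginning at 100–200 µM, and leave about 30 minutes for de-esterification. These conditions need tuning and the loading evidence is thin, so require duct cytoplasm that is plainly brighter than in uninjected tissue, with flow preserved.

Next, record equal windows before and after vehicle at about 1 Hz. Properly loaded cells can produce spontaneous peaks of roughly threefold, and your drug effect must be distinguished from that activity. Compute background-subtracted F/F₀, with F₀ taken between peaks, and obtain each mouse's change in mean signal and peak frequency.

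Finally, take the between-mouse standard deviation, s, of your primary outcome. Detecting a difference d with 80% power at two-sided 5% significance takes approximately 16s²/d² mice per group. Add an allowance for failed loading.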